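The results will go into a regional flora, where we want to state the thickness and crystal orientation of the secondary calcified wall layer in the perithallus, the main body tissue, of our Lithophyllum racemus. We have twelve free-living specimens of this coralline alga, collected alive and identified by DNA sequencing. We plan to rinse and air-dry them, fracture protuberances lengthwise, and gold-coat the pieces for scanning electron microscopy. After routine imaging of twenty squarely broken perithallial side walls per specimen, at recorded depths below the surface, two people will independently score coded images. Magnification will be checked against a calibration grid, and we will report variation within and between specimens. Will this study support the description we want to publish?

A fracture face gives the true thickness of a layer only when it crosses the wall squarely and is viewed straight on, and our selected walls will depart a little from that. The error follows the cosine of the angle, so ten degrees changes the apparent width by about 1.5% and twenty degrees by about 6%. That is small for a floral description reporting a range. Lengthwise fractures also expose side walls in a suitable plane for seeing whether crystals run along the wall or point toward the cell cavity.

Air-drying will collapse the cell contents and shrink the organic material within the wall. The layer we are measuring, however, is a rigid framework of magnesian calcite, which should keep its dimensions and arrangement through a brief rinse and drying. Gold adds some material, typically around ten nanometres. Even on both edges of a layer half a micrometre thick, that would amount to about 4%. It could soften the finest detail, but would not turn radial crystals into tangential ones. The images will show the alignment of crystal shapes, which is the usual meaning of orientation in such a description.

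A specimen collected alive still contains older tissue, where walls may have thickened or acquired later mineral deposits. That could mislead us if we pooled walls of unknown position. Here each has a recorded depth, so a trend toward the interior would be visible, and cavity-filling cement generally looks different from an orderly wall layer.

Twenty walls from one alga are not twenty independent samples of the species, but we have twelve sequenced specimens and will report variation at both levels. The calibration grid covers scale error, while independent scoring of coded images will show how reproducibly the layer's boundary can be placed.

We can be fairly confident that the study will support the intended description of this regional material. The remaining errors are small or already addressed, and the work should proceed as designed.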